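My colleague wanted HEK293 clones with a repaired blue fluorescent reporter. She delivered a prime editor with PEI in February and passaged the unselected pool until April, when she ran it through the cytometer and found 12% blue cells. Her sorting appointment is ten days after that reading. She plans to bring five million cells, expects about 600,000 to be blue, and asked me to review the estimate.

Her estimate is sound. Edited fractions tend to shrink when the starting measurement is made about three days after PEI treatment, probably because the most heavily transfected cells are still dying or lagging. Her measurement came after two months of growth, so any such loss is already included in the 12%. She can carry that figure forward: five million multiplied by 0.12 gives 600,000, before sorting losses. She should keep the appointment, deposit single live blue cells into wells, and confirm the repair in the resulting clones by sequencing.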